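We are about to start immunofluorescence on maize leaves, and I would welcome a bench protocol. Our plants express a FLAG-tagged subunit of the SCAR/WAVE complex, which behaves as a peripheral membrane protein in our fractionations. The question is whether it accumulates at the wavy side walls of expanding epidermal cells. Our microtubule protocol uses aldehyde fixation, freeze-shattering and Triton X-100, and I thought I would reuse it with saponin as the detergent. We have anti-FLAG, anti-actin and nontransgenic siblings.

I would add a crosslinking stage and keep your Triton. Aldehydes may preserve microtubules while anchoring a peripheral complex poorly. ARP2/3, which SCAR/WAVE activates, can be lost from fixed leaf cells even though 1% Triton fails to release it from microsomes. What retains it is MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester), supplied first without aldehydes and then with them. You cannot count on saponin to do that job.

Have PEM ready (100 mM PIPES, 10 mM EGTA, 4 mM MgCl₂, pH 6.9), and supplement it with 0.05% Triton to make PEM-T. Add MBS from a dry DMSO stock immediately before each bath. It reacts with amines and thiols, so neither bath may contain Tris, glycine or DTT.

**Anchor the complex.** At room temperature, immerse narrow leaf strips in PEM-T with 400 µM MBS for 20 minutes. Replace this with PEM-T holding 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde, and leave for an hour. These two baths matter most.

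**Open the cells.** After two changes of PEM-T lasting 10 minutes each, blot the strips and sandwich them between slides. Freeze them in liquid nitrogen and crack them between chilled blocks. Rock the fragments at room temperature for an hour in PBS containing 0.1% Triton.

**Label the fragments.** Rinse twice, five minutes each time, in PBS containing 50 mM glycine and 0.05% Triton. Leave them overnight at 4°C in that solution with both primaries, then follow your normal secondary staining.

Treat this as a pilot, because the benefit is unquantified even for ARP2/3. Process tagged leaves and nontransgenic siblings with and without MBS, holding microscope settings constant. If both channels are dark, improve the shattering. If only FLAG is dark, revisit crosslinking. Favor cells that have already vacuolated, since the densely cytoplasmic ones at the leaf base may label erratically.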